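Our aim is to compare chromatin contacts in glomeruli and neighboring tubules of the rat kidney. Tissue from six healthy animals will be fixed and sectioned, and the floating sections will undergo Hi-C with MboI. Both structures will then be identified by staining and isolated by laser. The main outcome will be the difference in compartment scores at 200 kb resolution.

We will section at about 10 µm, since sturdier, thicker slices risk poor MboI digestion and few usable contacts. Strength will come from fixing in 1% paraformaldehyde for 4 h at 17°C, which lets thin liver sections endure 1.2% SDS at 65°C for 1 h. These conditions are unconfirmed in kidney, so we will first process 8, 10, 20 and 50 µm sections. A thickness qualifies only if MboI produces a shorter smear and ligation restores a sharp high-molecular-weight band. Micrococcal nuclease cannot substitute, because it digests sections too thick for MboI.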